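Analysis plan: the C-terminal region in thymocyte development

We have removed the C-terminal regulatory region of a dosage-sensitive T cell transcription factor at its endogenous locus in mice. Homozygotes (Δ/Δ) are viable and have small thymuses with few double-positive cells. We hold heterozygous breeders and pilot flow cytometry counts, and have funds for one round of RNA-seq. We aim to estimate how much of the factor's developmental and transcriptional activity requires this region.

An immediate comparison of Δ/Δ with wild type could understate the region's contribution, despite the small thymuses. If the region helps repress its own gene, deletion may double or triple the protein, and the surplus can partly offset its weakness. That precedent comes from one factor, with feedback inferred, so our own protein measurements will decide the design.

1. We will import a null allele now. Crossing Δ/+ with +/− will give Δ/−, +/−, Δ/+ and +/+ littermates, each at an expected one quarter. Parallel Δ/+ intercrosses will supply Δ/Δ. We will also breed a complete-loss reference, conditionally if nulls die.

2. Before making libraries, we will stain stage-matched thymocytes intracellularly with an antibody against a retained region. From geometric mean fluorescence, we will calculate R = (mutant − null)/(wild type − null). A parallel rise in mRNA will suggest feedback.

3. The primary flow and RNA-seq contrast against +/+ will use whichever of Δ/− and Δ/Δ has R closest to one. This is the decision that matters most. We expect to use Δ/− if homozygotes reach about twofold or more, and Δ/Δ if protein is unchanged. After a slight rise, one copy may undershoot, so we will also compare Δ/− with +/−.

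4. We will count thymic subsets in both mutant genotypes. Less protein and a deeper block in Δ/−, with nearly normal +/− mice, will support compensation in homozygotes. Each readout will be judged separately, since some may ignore dosage. If Δ/− still overexpresses, we will flag its defect as a possible underestimate.

5. Before expressing effects as fractions of the null effect, we will sort severely affected cells using markers the factor does not regulate and compare global expression to check their stage. Earlier arrest in nulls would inflate the denominator. Genes changing only in nulls will be listed separately, because they could reflect stage or retained function.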